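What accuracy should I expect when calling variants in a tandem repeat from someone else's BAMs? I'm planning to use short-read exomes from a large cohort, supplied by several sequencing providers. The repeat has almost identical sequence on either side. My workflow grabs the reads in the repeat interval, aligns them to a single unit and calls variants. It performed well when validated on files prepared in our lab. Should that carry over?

Don't count on it unless the providers used your validated aligner, version, options and reference. Their headers are the place to look.

Your interval captures whichever reads their pipeline put there, and the second alignment has no access to the others. At LPA KIV-2, feeding Sentieon exome alignments into a BWA-developed workflow can cost roughly 20 percentage points of F1, the score combining precision and recall. For another repeat or pipeline, that is a warning and not a forecast. It also doesn't establish either aligner as generally better.

In a small study I'd just remap all reads to the whole genome with the validated command. Since that is expensive at your scale, pick about eight samples from each provider whose pipeline differs, including any known subtypes. Run them with and without remapping, then compare the reads extracted, subtype assignments, calls and variant fractions. Matching results show consistency. To measure accuracy, you need independent data such as repeat-specific amplicons.

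Don't pool the batches unchecked. Use the supplied BAMs where the pipeline matches or the subset agrees, and remap the rest before extracting.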